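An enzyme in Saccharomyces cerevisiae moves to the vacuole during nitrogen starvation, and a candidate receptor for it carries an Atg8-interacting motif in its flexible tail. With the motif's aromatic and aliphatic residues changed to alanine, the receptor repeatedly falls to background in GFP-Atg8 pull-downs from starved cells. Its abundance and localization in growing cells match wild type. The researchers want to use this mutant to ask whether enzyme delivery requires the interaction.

Start from what a pull-down measures. For bait i, define B(i) = recovered prey/(input prey × recovered bait). The mutant's remaining binding is R(i) = B(i, mutant)/B(i, wild type).

Each R describes one bait, whereas function can draw on any ATG8 in the cell. A mutant is therefore binding-deficient only when R is small for every family member that wild type binds.

Human cells have six paralogs, so a low R for LC3B leaves five unknowns. A double-alanine mutant can retain most of those interactions and work normally. In that setting, one builds a short deletion of the core and C-terminal flank alongside it and tests both against all six.

Here the organism is budding yeast, which has a single Atg8. There is only one R, it has been measured under the relevant condition, and binding is at background. No untested paralog exists to compensate, and a deletion would only add a risk of unrelated damage.

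Proceed with the alanine mutant. Put it, wild type and empty vector into the receptor knockout, starve the cells and compare enzyme delivery.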